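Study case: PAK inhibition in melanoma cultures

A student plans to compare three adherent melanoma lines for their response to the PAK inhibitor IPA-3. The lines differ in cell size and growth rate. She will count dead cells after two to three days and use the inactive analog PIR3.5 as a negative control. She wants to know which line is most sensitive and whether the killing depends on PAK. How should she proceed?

**Question 1. What must she establish before relying on the analog?**

She must show that it stays near vehicle in each line. PIR3.5 is only mildly toxic in most leukemia lines at 20 μM for 48 hours, but for unknown reasons it kills about 90% of HL-60 cells, in which IPA-3 kills about 30%. That behavior is known in suspension cultures, so in adherent melanoma cells it is a risk to check.

She should split one culture of each line into DMSO, 20 μM PIR3.5 and 20 μM IPA-3 at her working density. At 48 hours she should count dead cells, collecting floating as well as attached ones. Any other dose or duration she uses needs the same three arms. If only IPA-3 kills, the control is usable, though PAK dependence is not thereby proved.

**Question 2. Can she rank the lines simply by death at the same dose?**

That would rank their responses to the dose, but might confuse sensitivity with exposure. Among leukemia lines, equal doses give different amounts of cell-associated IPA-3, and some accumulate more per cell in sparse culture. She should fix the density and harvest a parallel sample after one hour. Using flow cytometry with 405 nm excitation and 450 nm emission, she can measure the drug's own fluorescence and calculate:

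Relative exposure = (treated mean fluorescence − untreated mean fluorescence) / cell volume.

She should report this beside each death count.

**Question 3. What should she do if PIR3.5 kills much of one line?**

She should neither subtract that death nor decide that IPA-3 is nonspecific. Both moves assume that the compounds share side effects, which they need not. She should check a second lot, then try an unrelated PAK inhibitor and genetic depletion. Before accepting a negative knockdown, she must confirm a fall in phosphorylated PAK2 (Ser141), because in Jurkat cells most of that signal can persist after siRNA removes most PAK2. For that line, she should set PIR3.5 aside and pursue the mechanism with these other tools.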